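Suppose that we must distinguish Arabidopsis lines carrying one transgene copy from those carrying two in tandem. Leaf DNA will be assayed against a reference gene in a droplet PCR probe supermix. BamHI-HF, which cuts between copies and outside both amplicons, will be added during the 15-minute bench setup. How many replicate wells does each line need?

Every replicate will depend on the same unobserved step, performed by an enzyme away from its usual buffer and temperature. If such a step fails, it fails in all wells alike, and their agreement conceals the error.

In this case, two copies that stay joined occupy one droplet. A tandem line could therefore pass as single-copy, with excellent precision. This is only a suspicion for the probe mix, but in QX200 EvaGreen Supermix, BamHI-HF leaves DNA largely intact at room temperature and needs 37 °C. The reason is unknown.

Settle the digestion before the replication. Incubate about 140 ng of DNA with 5.5 U of enzyme in 22 µL of the probe mix for 15 minutes at each temperature. On a gel that includes untreated DNA, choose the condition whose smear matches a conventional digest. Then confirm that a known tandem line reads correctly, and use the scatter among its wells to set the replicate number.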